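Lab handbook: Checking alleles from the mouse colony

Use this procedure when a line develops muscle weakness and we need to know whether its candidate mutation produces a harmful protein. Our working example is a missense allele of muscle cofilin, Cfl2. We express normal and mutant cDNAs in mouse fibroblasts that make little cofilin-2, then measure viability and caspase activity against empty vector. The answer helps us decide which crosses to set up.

1. Blot the fibroblasts for cofilin-1 and destrin. These paralogs share cofilin-2's activity, so adding even normal protein might cause death and obscure a toxic allele. Omit knockdown if neither is appreciable.
2. Find an siRNA dose that lowers the abundant paralog while sparing vector cells, because fibroblasts need some actin-severing activity.
3. Give control or paralog siRNA, then transfect vector, normal or mutant cDNA 24 hours later. All six combinations are needed to reveal whether the paralog hides a difference.
4. Confirm depletion and comparable cofilin-2 levels at harvest, since unequal expression can mimic an allele effect.
5. Divide readouts by the same-siRNA vector control to account for knockdown alone. Test the construct-by-siRNA interaction across independent transfections.
6. Suspect a toxic gain of function when depletion relieves only normal-protein toxicity, because an inactive mutant should match vector. If both stay toxic, recheck depletion and titrate DNA.
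7. Verify with another siRNA, then compare mutant and corrected muscle cells and test rescue by lowering the mutant. This approach rests on limited evidence from an unrelated human protein.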